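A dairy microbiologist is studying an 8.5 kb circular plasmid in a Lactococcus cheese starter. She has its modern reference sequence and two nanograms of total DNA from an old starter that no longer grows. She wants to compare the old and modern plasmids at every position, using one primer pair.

Question 1: What would back-to-back primers miss? They would hide differences in the roughly 50 bases that the oligos replace.

Question 2: What should she use? She should run PrimeSTAR GXL with nonoverlapping primers facing inward across 130 bp. Despite competition from the short fragment, an 8.63 kb full-circle product should form, at only slightly reduced efficiency. She should purify and sequence it.

Question 3: How does she read the binding sites? Reads continuing beyond each primer's 5′ end reveal its internal copy. Mismatch recovery remains untested, so differences there need independent confirmation.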